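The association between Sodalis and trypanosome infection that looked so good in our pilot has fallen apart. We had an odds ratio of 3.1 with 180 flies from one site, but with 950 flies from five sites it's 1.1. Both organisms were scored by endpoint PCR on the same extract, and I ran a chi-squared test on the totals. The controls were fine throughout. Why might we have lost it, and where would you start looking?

My best bet is that the pilot overestimated the effect, but pooling five sites could also be hiding a real one. Start by calculating the odds ratio and confidence interval for each site, keeping the pilot flies separate.

1. The pilot was a lucky draw. With 180 flies, the estimate may rest on very few infections. If new flies from that site give an odds ratio near 1, trust the larger study.

2. Pooling masked it. Sites with plenty of Sodalis but few trypanosomes can cancel a positive association within sites. A Mantel-Haenszel odds ratio well above 1.1 would reveal this.

3. The association is local. It can vary with tsetse and trypanosome species, so check heterogeneity with a Breslow-Day test and split by species where numbers allow.

4. Extract quality inflated the pilot. Poor extracts read negative for both organisms, even with good plate controls. Unless every fly passed a host gene PCR, run one on the double negatives and exclude failures.

5. Blood meal residue diluted it, if your extracts included abdomens. DNA from merely swallowed trypanosomes seems to last up to a week there, but only a day in heads. Score both organisms in the head plus proboscis of any spare flies, accepting that this misses midgut-only infections.

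For the final analysis, use logistic regression with site, species, sex and age, if recorded. Sites where nearly every fly carries Sodalis tell you little, and measuring density by qPCR would be more useful there. If the adjusted estimate stays near 1 with a tight interval, you have a sound negative result worth publishing.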